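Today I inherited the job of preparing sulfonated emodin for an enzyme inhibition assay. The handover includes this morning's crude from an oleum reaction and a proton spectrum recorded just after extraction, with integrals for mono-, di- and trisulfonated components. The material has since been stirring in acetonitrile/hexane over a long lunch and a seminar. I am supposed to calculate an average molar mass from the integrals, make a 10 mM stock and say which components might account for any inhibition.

Those integrals probably describe a sample I no longer have. Emodin's extra sulfonic acid groups come off after the quench, and about three hours in these solvents at room temperature is enough to finish the process. I should expect essentially one monosulfonic acid, with no disulfonated fraction hanging on. Using the morning's average would overstate the molar mass and could credit inhibition to compounds that never reached the plate.

I need new spectra of both solvent layers and any solid, with an internal standard and the time since quenching noted. Dividing each integral by its proton count and normalizing will give the current composition. If polysulfonated signals linger, I will keep stirring without neutralizing and check again. I must also look for parent emodin, which could confound the assay.

Then I will purify on silica in 10:1 ethyl acetate/ethanol and confirm three aromatic protons and the deprotonated ion at m/z 349.00. The free acid is about 350 g/mol, so my stock needs 3.50 mg per mL, corrected for purity by quantitative NMR.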